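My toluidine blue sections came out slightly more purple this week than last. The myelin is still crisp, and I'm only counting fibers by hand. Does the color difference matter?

No, it doesn't matter for hand counts. As long as the myelin is crisp and you can still pick out the smallest, thinly myelinated fibers, you can pool both weeks' sections without restaining.

Toluidine blue shifts between blue and purple with small differences in section thickness, stain pH, hotplate temperature and rinsing. None of that changes the number of rings you see in a well-stained section, so carry on with the same counting rules.

If you'd like matching colors for a figure, stain those slides together and photograph them with the same lamp setting and white balance.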